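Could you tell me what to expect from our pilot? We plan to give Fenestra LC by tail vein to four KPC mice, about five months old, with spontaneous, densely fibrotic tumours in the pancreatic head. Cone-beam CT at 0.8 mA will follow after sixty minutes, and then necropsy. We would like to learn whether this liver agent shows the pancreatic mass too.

Your design gives a hard-to-penetrate tissue a short time to respond and then ends the experiment. Under those terms, whatever comes late is recorded as never coming. Fly neurobiologists meet this when they harvest potassium-stimulated brains at the hour that suits light stimulation. The activity genes look feeble, although another half hour brings a much fuller response.

Your sixty-minute image will chiefly show vessels, and necropsy will remove the chance of seeing anything more. You would probably report that the agent stays out of the tumour.

It does get in. By 24 hours, Fenestra LC makes spontaneous KPC tumours blotchy, with some areas as dim as kidney and others about as bright as liver, and it can still be seen at six days. The evidence is modest and the retention unexplained, so your pilot is worthwhile. Use the supplier's dose, add a scan at 24 hours, and postpone necropsy until after it. Then image the removed tumour next to liver, spleen and kidney to verify where the contrast lies.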